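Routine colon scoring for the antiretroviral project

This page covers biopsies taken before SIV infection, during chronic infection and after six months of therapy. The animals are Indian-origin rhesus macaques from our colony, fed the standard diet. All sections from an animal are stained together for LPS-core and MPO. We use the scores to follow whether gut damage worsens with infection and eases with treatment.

1. Confirm the species on the sample sheet. These stains can mislead across species, since healthy African green monkeys stain heavily despite intact epithelium. Our animals are all rhesus, so the standard interpretation holds.
2. Average 100 × positive area / tissue area over 9–12 fields at 200×, because staining varies between fields.
3. Subtract the animal's preinfection score, which accounts for individual starting levels.
4. Report increases as evidence of damage and subsequent decreases as improvement, because both markers are useful indicators within rhesus.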